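**Scheduling repeated adaptation sessions**

An enzymologist might expect that removing one of three anchors for an iron-sulfur cluster would kill an enzyme. After the cluster is chemically rebuilt, however, much activity can remain, probably because plentiful iron and sulfur fill the weakened site. A real anchor then looks dispensable.

Fly geneticists similarly trust a repressor to keep everything dark except selected cell clones. With one eye-labelling system, the larval optic nerve glows regardless, for unknown reasons, and can pass for a stray clonal axon. Both errors come from treating "disabled" as "absent".

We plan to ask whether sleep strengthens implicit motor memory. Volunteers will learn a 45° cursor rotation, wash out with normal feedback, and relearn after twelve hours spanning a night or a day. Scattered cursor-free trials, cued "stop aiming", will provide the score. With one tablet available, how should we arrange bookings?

The cue is our repressor, and it probably lets some aiming through. As with the excess iron, abundance matters: aiming is far greater early in relearning. Better strategy recall after sleep could therefore pass for stronger implicit memory. Unlike the nerve, this intruder cannot be recognised and excluded, because each reach yields just one angle. Book sessions for a design without switching.

1. Allow 80–100 four-target cycles per exposure, with the cursor clamped 15° off target. Explain that its direction is independent of the hand and should be ignored.
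2. Add ten no-feedback cycles after each exposure, with identical preceding pauses.
3. Leave time to reverse the clamp until median hand angle stays within 5° for six cycles, followed by at least thirty normal-feedback cycles.
4. Reserve slots at both times of day for first-exposure controls with matched normal-feedback practice. Washout feedback itself reduces later adaptation, so assess smaller relearning against them.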